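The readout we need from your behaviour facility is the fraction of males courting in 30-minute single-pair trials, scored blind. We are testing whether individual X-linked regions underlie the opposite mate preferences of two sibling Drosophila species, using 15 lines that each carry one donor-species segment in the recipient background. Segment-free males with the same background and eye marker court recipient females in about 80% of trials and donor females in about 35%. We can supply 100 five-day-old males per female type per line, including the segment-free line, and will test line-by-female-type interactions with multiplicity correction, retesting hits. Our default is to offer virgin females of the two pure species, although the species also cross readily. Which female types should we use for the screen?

A segment that shifts preference has to change a male's response to female cues, and that change has to survive being reduced to a yes or no over 30 minutes. It could vanish if donor females were so unattractive that no single segment overcame the barrier, which would argue for hybrid females with intermediate cues. But your control males already court donor females in 35% of trials, and their 80% with recipient females leaves plenty of room to fall. Both expected shifts are therefore visible.

A segment could instead alter general vigour, or the marker could affect vision. Your control matches the marker and background, and a vigour change should move courtship of both female types in the same direction, which an interaction on the logit scale largely separates from preference. Female rejection could also cut courtship short, but that bears mainly on duration and mating success, since a male who starts and is rebuffed still counts.

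The effect could finally be lost in sampling noise. With 100 males per cell, the difference between a line's preference gap and the control's has a standard error of about nine percentage points. After correction for 15 tests, you have roughly 80% power for a change of 33 points in the present 45-point gap. That suits a search for major regions, although a negative will not exclude a small effect. Hybrids would probably narrow the contrast if substituted, or cost half as many trials again if added, and their cues need not be intermediate. Chance hits, including those from an unusual control sample, are covered by your retest.

Use virgin females of the two pure species, as you planned.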